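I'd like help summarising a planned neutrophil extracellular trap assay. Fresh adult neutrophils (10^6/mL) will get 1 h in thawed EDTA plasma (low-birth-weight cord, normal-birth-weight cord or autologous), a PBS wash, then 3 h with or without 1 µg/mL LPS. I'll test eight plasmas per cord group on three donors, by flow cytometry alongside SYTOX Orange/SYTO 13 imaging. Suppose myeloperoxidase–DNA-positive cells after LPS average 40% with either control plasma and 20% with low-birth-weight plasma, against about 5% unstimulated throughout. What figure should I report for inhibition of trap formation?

I'll follow one neutrophil through the day. It is freshly isolated, sits for an hour in plasma, is spun and washed, and then has three hours to respond to LPS. It is only about four hours into the experiment when measured, which a healthy neutrophil normally tolerates well.

During that first hour, EDTA deprives it of extracellular calcium and magnesium, weakening adhesion and signalling. Could it still be impaired when LPS arrives? The wash removes most of the chelator, and recovery should be quick in ordinary cation-containing medium. All three plasmas also contain EDTA, and cells from both controls reach 40%, so they evidently recover. To explain the difference, the low-birth-weight samples would need substantially more EDTA carried through the wash, which seems unlikely even if some tubes were underfilled.

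I also wonder whether low-birth-weight plasma simply kills the cell, leaving it unable to make a trap. That would require disabling more than half of the would-be responders within four hours. Damage on that scale should show in the unstimulated imaging as SYTOX Orange-positive cells, condensed nuclei or missing cells, and would probably disturb the myeloperoxidase–DNA background too. That background stays at 5%. Early apoptotic cells can exclude SYTOX, but such extensive, silent apoptosis after a brief plasma exposure is unlikely, and the SYTO 13 images already provide a look at the nuclei.

So I would subtract the unstimulated background and compare the induced responses. The controls rise by 35 percentage points and the low-birth-weight group by 15, giving 1 − 15/35. I'd report about 57% inhibition of LPS-induced trap formation, measured as myeloperoxidase–DNA-positive cells, relative to normal-birth-weight cord plasma, with the same figure against autologous plasma. I'd give the raw 40%, 20% and 5% alongside it, since the uncorrected reduction is 50%.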